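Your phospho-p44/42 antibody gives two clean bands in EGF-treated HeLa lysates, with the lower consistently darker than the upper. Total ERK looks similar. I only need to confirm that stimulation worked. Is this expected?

Yes, that's the expected pattern. The upper band is ERK1 (p44) and the lower is ERK2 (p42). HeLa cells, like most lines, contain more ERK2 than ERK1, so the lower band is usually darker with both the phospho and total antibodies.

To confirm that stimulation worked, compare the EGF lane with an unstimulated lane on the same blot. Both phospho bands should be clearly stronger after EGF, while total ERK stays about the same. If you see that, you have your confirmation and can carry on. An obvious increase needs no densitometry, but if you want a number, measure the two bands together on an unsaturated exposure and divide by total ERK.

If you haven't run an unstimulated sample, include one next time, because HeLa cells growing in serum have some phospho-ERK already. Serum starve two dishes for four hours to overnight, give one 50 to 100 ng/ml EGF for five to ten minutes, and lyse both on ice with phosphatase inhibitors. Add the EGF directly to the starvation medium, since a medium change can itself activate ERK.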